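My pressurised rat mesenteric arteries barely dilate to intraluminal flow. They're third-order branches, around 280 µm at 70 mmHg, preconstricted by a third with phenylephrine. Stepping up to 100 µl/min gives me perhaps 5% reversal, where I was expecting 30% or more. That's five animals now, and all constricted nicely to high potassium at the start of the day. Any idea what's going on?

My best bet is damaged endothelium, since high potassium only tests the smooth muscle. On the next vessel, preconstrict and add 1 to 10 µM ACh. Healthy arteries should relax by about 80% or more.

1. If ACh works poorly, suspect air in the lumen or rough cannulation. Prime both cannulae, warm the buffer beforehand to limit outgassing, add a bubble trap and handle only the vessel ends.

2. If ACh works well, you may have too little shear. At a constricted internal diameter of about 190 µm, 100 µl/min gives roughly 18 dyn/cm², falling quickly as the vessel widens. That should do something, so weigh the outflow to confirm delivery, then try steps up to 200 µl/min, holding each for three to five minutes.

3. Flow may also be raising the pressure, provoking constriction that hides the dilation. Use cannulae with matched, reasonably wide tips, measure pressure at both ends and keep the mean at 70 mmHg.

If those checks pass, try preconstricting to the same level with U46619, which often gives steadier tone than phenylephrine. If that fails too and you cull with pentobarbital, compare a few rats killed with CO₂. Some formulations, such as Pentoject, can suppress the carotid endothelium's calcium response to flow while sparing ACh responses, though this isn't established for mesenteric dilation.

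Include a time control without flow, so that fading tone isn't mistaken for dilation. Once you have a response, confirm that it disappears after deliberately passing air through the lumen at the end of the day.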